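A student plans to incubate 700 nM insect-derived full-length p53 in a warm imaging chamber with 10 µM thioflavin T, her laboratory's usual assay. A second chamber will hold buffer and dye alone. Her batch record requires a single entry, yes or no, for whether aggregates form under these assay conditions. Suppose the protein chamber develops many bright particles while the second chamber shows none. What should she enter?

**Question 1. When would this amount of dye lead someone to a wrong conclusion?**

It would mislead someone measuring how much this p53 aggregates. Having 10 or 20 µM ThT present during assembly reduces the aggregation detected, so the amount would be underestimated. Quantitative live imaging of the dilute protein calls for 1 µM instead.

**Question 2. Which feature of her task decides whether that matters?**

Her record asks only whether aggregates form in this assay. Plentiful particles, absent from the dye-only blank, answer that directly. If the dye hinders growth, these aggregates formed despite it. If the dye hides aggregates through background or quenching, these were seen despite it. Both possibilities reduce what she sees, and neither undermines a clear positive.

**Question 3. Does she need to alter or repeat anything before completing the record?**

She does not. A lower dose might reveal more aggregation, but her entry would be identical, and the blank already shows that the dye solution alone is not producing the particles. She should run the usual assay and, given that result, enter yes.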